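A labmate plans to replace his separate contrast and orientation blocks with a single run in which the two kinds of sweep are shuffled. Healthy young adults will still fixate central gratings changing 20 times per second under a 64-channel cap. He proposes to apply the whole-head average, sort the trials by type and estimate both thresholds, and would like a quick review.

Each grating change drives the visual cortex, producing a 20 Hz response concentrated at Oz, and every channel records its voltage relative to a reference. Shuffling the sweeps alters neither fact. His whole-head average will yield lower z-scores and less repeatable thresholds within the session than an occipital reference.

After channel repair, he should subtract the mean of O1, O2, Oz, POz and Iz from every channel. Including Oz leaves its z-score unharmed. He can then sort the trials and estimate each threshold from that condition's best single electrode.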